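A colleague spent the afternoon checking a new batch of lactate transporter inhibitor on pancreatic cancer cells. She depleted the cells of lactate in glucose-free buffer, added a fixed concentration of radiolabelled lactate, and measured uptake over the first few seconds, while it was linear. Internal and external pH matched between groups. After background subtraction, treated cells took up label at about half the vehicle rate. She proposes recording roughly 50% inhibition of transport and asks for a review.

A hasty estimate could badly understate transport inhibition if it came from overnight lactate output. Cells that keep making lactate accumulate it behind partly blocked transporters, and the steeper gradient can restore efflux. The error can also run the other way, because slight acidification by drug or spent medium slows glycolysis directly. Interpreting such cultures takes sustained flux, measured permeability and intracellular pH together.

Here, however, she measured initial uptake under a gradient that she imposed. Both groups began depleted of lactate, received the same concentration and had matching pH. The driving force was therefore equal, and the rate ratio reflects relative permeability.

Her calculation stands. Inhibition is 100 × (1 − treated rate/vehicle rate), or about 50%. She should record it with the replicate spread, drug dose and lactate concentration, and start using the batch.

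Whether that dose lowers glycolysis is a separate question on which labs report different outcomes. Pancreatic lines can compensate, but other cells may not, so she should check sustained output before making that further claim.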